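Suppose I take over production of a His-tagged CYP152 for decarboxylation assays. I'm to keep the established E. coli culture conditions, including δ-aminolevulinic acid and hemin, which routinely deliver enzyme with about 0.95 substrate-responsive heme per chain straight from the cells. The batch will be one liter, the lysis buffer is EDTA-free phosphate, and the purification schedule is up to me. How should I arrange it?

I needn't fear stripping the nickel resin, as there is no EDTA in the buffer.

I do pause at trusting a culture to load a recombinant enzyme, since feeding a cofactor is no guarantee of incorporation. Other CYP152 preparations can be half empty despite supplements, and an overnight hemin incubation of the lysate lifts them to around 75%.

But that gain comes from a large pool of unfilled protein. At 0.95 heme per chain I have almost none, and the response to substrate shows that the heme sits in the active site. Another day would buy essentially nothing.

I'll purify on the day of lysis. That means clarifying, loading Ni-NTA, washing with 50 mM imidazole, eluting with 250 mM, and desalting into 50 mM sodium phosphate and 300 mM NaCl at pH 7.5.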